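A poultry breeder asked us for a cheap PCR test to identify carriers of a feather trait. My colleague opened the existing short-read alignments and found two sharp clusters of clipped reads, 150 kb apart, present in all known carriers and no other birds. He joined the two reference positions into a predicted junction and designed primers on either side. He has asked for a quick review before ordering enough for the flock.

These primers target a junction that may exist in no bird. Carrier DNA missing from the reference can misalign to a short repeat at a normal locus, producing equally sharp, trait-specific clipping. The test could then score every carrier as clear.

Before ordering, sequence long-range amplicons spanning each cluster with long reads, using homozygotes of both types and allowing for extra kilobases. Add the recovered allele to the reference, realign, and confirm that both clusters disappear, investigating any that remain. Then design the assay across a junction you have actually sequenced.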